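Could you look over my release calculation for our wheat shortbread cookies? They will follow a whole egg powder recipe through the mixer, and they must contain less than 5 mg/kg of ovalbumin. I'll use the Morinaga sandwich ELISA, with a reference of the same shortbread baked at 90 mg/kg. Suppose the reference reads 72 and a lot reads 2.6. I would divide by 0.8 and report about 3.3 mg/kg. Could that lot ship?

Hold it. In these cookies, the kit recovers about four fifths of the ovalbumin at your reference's level, but little over a third at a few mg/kg. Your correction therefore gives about half the true content, and this lot could contain around 7 mg/kg.

Add diluted egg powder premix to your shortbread dough to give 5 mg of ovalbumin per kg of finished cookie, and bake normally. Extract that reference alongside the lot and a blank. Ship only if the lot reads below the new reference by more than the measurement uncertainty.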